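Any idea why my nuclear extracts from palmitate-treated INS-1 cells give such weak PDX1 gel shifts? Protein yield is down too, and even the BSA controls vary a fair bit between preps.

My best bet is a real drop in nuclear PDX1, compounded by cell death. Palmitate can reduce PDX1 expression and nuclear localization, and your lower yield suggests toxicity. Check viability, then try 0.2 to 0.4 mM for 8 to 24 hours, at about 3:1 palmitate to BSA.

The variable controls point to inconsistent extraction or BSA. Use one fatty acid-free BSA lot, match passage and glucose, and scale the 0.4 M salt extraction to pellet volume. Add fresh DTT and protease and phosphatase inhibitors, and freeze single-use aliquots.

To distinguish these, blot whole-cell, cytoplasmic and nuclear samples for PDX1, and run an Oct-1 shift at equal protein. If both shifts fall, suspect death or extraction. Selective PDX1 loss suggests biology, which immunofluorescence can confirm if extracts stay unreliable.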